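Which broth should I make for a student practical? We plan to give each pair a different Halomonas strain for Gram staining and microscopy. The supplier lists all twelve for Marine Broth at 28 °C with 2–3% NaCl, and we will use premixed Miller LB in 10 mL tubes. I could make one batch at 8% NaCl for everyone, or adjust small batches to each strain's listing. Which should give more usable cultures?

Best answer. Following the listings sounds more careful, but they were written for a different broth. An organism's preferred dose of one ingredient needn't survive replacing all the others. With matched batches, you risk handing out clear tubes and dropping good teaching strains because they seem to need seawater minerals.

For Halomonas, the salt needed depends on the base, and in LB it is often higher. The reason is unknown, but going to 8% with nothing else added recovers around three quarters of the strains that fail at a low listed level.

Make the 8% batch. Miller LB already has 10 g NaCl per litre, so add 70 g. Some strains prefer less, so prepare a little at 2% too, by adding 10 g per litre. Start frozen stocks at least two weeks ahead, with Marine Broth controls, and subculture each strain in whichever LB suits it before the class.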